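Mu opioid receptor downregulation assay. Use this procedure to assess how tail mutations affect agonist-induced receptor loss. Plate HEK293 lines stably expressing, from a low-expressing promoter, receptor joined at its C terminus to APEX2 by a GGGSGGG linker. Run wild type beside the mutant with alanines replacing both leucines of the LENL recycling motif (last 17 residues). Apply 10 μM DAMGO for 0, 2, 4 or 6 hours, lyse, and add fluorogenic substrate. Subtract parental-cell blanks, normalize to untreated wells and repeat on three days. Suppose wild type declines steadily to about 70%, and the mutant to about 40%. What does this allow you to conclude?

APEX2 is a peroxidase that converts the substrate to a fluorescent product, and it loses activity when the fusion is degraded in lysosomes. Because cells are lysed, the signal reports total intact fusion, whether at the surface or in endosomes. Internalization alone does not lower it. Parental blanks remove background activity, and normalization to untreated wells allows lines with different starting levels to be compared.

The enzyme sits close to the LENL motif, so it could conceivably hinder sorting proteins. However, LENL is an internal motif that does not need a free C terminus, and the linker provides flexibility. More decisively, both constructs carry the same tag. If it blocked the motif, wild type would already behave like the mutant and replacing the leucines would make little difference. The large gap shows that the motif works in the fusion, and the loss with DAMGO shows that the receptor responds to agonist.

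The leucines therefore protect the receptor from agonist-induced downregulation. Over six hours, wild type loses about 30% and the mutant about 60%, so the mutation doubles the loss. Assuming approximately first-order decline, the net loss rates are roughly 0.06 and 0.15 per hour, a difference of about 2.5-fold. Provided the gap holds across the three days, report that LENL limits receptor degradation, consistent with its directing internalized receptor back to the surface and away from lysosomes.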